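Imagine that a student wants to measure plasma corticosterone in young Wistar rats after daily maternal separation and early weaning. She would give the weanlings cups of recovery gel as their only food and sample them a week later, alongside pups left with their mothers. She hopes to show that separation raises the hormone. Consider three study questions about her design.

Only the separated rats would live on gel.

1. Why does that matter? In separated C57BL/6J mice weaned at day 14, gel alone lowers weight and raises corticosterone, whereas moistened chow leaves both near normal.

2. How can she check in rats? She should divide several separated litters between gel and moistened complete chow, keeping dam-reared controls.

3. What follows? If gel exceeds both, she should report a diet-dependent rise. If the diets agree, she should use chow throughout. Either way, she should add unseparated rats weaned early onto her chosen food before crediting separation.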